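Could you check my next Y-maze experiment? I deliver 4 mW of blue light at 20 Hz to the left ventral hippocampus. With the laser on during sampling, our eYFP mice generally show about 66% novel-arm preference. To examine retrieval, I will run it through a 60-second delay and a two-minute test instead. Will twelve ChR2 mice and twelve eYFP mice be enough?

Most people would put 66% into a power calculator. However, delay-plus-test light can erase preference even in eYFP mice that behave normally after sampling light, possibly through visual distraction. Plan on 50–55%. At 55%, you need roughly ten times as many animals as at 66%, and at 50% there is no deficit to find.

This risk rests on little evidence, so pilot tethered eYFP mice on your exact new schedule. If they clearly beat chance, size the groups from their mean and spread. If they don't, change tasks before committing ChR2 mice.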